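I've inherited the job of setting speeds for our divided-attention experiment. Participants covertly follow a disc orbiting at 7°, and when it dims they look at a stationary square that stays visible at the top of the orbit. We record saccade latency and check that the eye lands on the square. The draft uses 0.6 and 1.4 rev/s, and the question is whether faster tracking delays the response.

What is the eye aiming at? If it were the revolving disc, I'd expect landings well inside the orbit, and using them as position measurements would mean capping speed near 20°/s, or 0.45 rev/s here. But our saccades go to a stationary square. Such a goal largely restores normal amplitude, and the landing only has to tell me that they reached it. That cap therefore doesn't apply. Both rates are below the attentional tracking limit of about 2 rev/s, so I'll keep them and compare latencies within participants as planned.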